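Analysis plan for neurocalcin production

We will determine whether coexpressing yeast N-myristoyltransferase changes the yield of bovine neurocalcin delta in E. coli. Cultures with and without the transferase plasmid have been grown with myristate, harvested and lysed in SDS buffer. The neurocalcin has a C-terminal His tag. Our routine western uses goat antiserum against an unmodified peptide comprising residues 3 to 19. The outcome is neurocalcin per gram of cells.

The primary yield measurement will be the anti-His signal, calibrated against purified protein. The routine western could report a false collapse in yield precisely where myristoylation succeeds. Antisera against unmodified N-terminal peptides can miss the lipidated protein despite denaturation, even when the immunogen excludes Gly2. Because this is sparsely documented, we will establish how our serum behaves.

Standards will be purified from both culture types. Intact mass must show a 210 Da increase in the modified standard, with no appreciable unmodified peak. Twofold dilutions will be probed with the serum and anti-His, and only linear signals will be retained.

Each serum-to-His ratio will be divided by that of the unmodified standard, giving r for the modified standard and R for each lysate. The serum will be accepted for total yield only if r is near one. If r is near zero, it will report residual unmodified protein, whose fraction we will estimate as (R − r)/(1 − r) after checking the formula against known mixtures. No culture will be scored as nonproducing from the serum alone.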